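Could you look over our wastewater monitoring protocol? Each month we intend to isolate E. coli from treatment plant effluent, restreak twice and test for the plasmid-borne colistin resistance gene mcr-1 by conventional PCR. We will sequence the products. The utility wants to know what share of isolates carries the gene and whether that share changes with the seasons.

A band appears whenever enough template reaches the tube, even if there is far less than one copy per cell. In coagulase-negative staphylococci, such traces give correctly sequenced enterotoxin amplicons and sometimes persist through five colony passages. That is reason to check your E. coli, since neither of your confirmations measures quantity.

Start with fresh extracts from a few positives, including any faint ones. Run duplicate qPCRs on 100 ng for mcr-1 and a single-copy chromosomal gene such as rpoB. Include a verified carrier, a noncarrier, an extraction blank and a no-template well. Target in the negatives means cleaning up and repeating.

Where rpoB behaves normally, calculate Cq(mcr-1) − Cq(rpoB), then subtract the carrier's value. Results around zero or below support carriage. Delays of roughly ten cycles or more, or no signal, do not. Retest intermediates from several colonies.

Plasmid copy numbers vary, and a clean split hasn't been demonstrated for such targets, so see whether your values form two groups and sequence the genomes of unresolved isolates. Give the utility monthly figures based on carrier-level or genome-confirmed isolates.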